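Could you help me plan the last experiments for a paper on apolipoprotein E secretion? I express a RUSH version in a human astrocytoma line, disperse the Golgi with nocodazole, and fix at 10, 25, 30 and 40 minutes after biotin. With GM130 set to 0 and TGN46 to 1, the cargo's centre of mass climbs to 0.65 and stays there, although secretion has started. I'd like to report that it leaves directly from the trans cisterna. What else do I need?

You first need to find out whether much of your cargo is already in the trans-Golgi network (TGN). A centre of mass is Σfᵢxᵢ, each position weighted by its share of cargo. With 35% newly arrived at the cis face and 65% in the TGN, you would read 0.65 with an empty trans cisterna, however many stacks you imaged.

1. Above all, lengthen the chase to at least 60 minutes. Choose an endpoint when the ER is empty but the Golgi is still measurable. Cycloheximide curbs new synthesis, though the stored cargo still has to drain.

2. Add galactosyltransferase as a trans-Golgi reference. Ask whether apolipoprotein E matches it and then overtakes it. Examine single stacks too, since widening profiles hint at mixed pools.

3. Do immunogold electron microscopy at about 30 minutes. Orient each stack with GM130, and define the TGN as the tubulovesicular region past the final cisterna, because one marker can miss subdomains. Tabulate the percentage of gold in each cisterna and the TGN over more than 15 stacks. Peaks at both ends would show that the average misled you.

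4. Build a soluble reporter with a furin site placed to give an obvious size shift, and blot lysate and medium over time. Furin resides mainly in the TGN, so largely intact cellular protein with only cleaved secreted protein supports passage. Intact protein outside could mean bypass, incomplete cutting or lysis. Cleavage alone cannot decide, because furin also occurs after the Golgi.

Claim TGN passage if late imaging, gold counts and processing agree. For now, write that cargo progresses from cis to trans, with TGN passage likely but untested. Naming the budding site would take correlative light and electron microscopy.

This reasoning rests mostly on HeLa cells, and other groups' findings are mixed, so use these experiments to check that it holds in your line.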